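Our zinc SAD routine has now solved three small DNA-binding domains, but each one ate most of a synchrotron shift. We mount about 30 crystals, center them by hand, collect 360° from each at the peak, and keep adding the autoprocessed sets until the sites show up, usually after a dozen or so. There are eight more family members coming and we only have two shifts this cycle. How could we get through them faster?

Try molecular replacement first. With three solved relatives and AlphaFold models, most of the eight should need just one good dataset each. Trim flexible ends, prepare the search models before the trip, and run Phaser as the data arrive.

- Send six to eight crystals per protein and use automated centering or unattended collection, which typically takes a few minutes per crystal.
- Collect 360° just above the zinc edge, around 9.68 keV, so the same data can confirm the zinc positions and support MR-SAD.
- Move on once you have an interpretable map. Cover all eight in the first shift and save the second for failures.

It is also worth an afternoon on your old data, because a small domain with ordered zinc should usually phase from one or two crystals. Compare the early and late frames first. If the anomalous signal fades, reduce the dose to about 2 to 5 MGy per dataset. Next, check the recorded energy against a fluorescence scan, since a setting slightly below the edge loses most of the signal. Finally, reprocess with Friedel mates separate and run a few thousand SHELXD trials on the best single sets at several resolution cutoffs. If those solve, the extra crystals were compensating for pipeline defaults.

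For any protein that still needs several crystals, cluster the datasets by intensity correlation before merging.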